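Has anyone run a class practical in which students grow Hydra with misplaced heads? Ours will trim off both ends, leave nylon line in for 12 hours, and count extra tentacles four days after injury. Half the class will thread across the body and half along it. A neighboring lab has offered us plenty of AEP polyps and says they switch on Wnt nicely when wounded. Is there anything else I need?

You need Basel or 105 polyps. Both grow ectopic heads after crosswise impalement, whereas AEP will probably leave your students counting zeros. Wounding raises Wnt expression in all three, so your neighbors' observation offers no reassurance.

Have the lengthwise group track which end is oral and slice off that half when the line comes out. Left attached, the regenerating oral end suppresses head formation at the opposite wound, even in a responsive strain.

These strains have not been compared widely, so rehearse both procedures with your actual stock before class.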